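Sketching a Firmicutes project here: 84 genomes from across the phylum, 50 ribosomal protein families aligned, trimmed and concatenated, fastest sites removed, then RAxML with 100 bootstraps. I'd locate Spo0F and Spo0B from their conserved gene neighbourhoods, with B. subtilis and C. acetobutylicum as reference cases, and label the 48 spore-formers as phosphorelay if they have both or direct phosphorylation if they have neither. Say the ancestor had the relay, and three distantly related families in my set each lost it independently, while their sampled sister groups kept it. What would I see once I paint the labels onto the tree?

My first thought is to ask whether sampling or tree error could create the pattern or erase it. The tree comes from ribosomal proteins, so it is independent of the pathway labels. Fifty families with the fastest sites removed should recover families and their close relatives well, even if some deep branches remain uncertain. To merge three distant losses into one, the reconstruction would have to pull each family away from its relay-bearing sister and join all three together, which would take several large errors. Sparse sampling could hide further losses or blur their timing, but the retaining sisters that separate these three are already in the set.

I also wonder whether I could mistake a missed gene for a lost one, especially since Spo0B diverges quickly. Searching by neighbourhood largely addresses that, because it does not depend on strong sequence similarity. A false direct label would require me to miss both genes, and doing so across a whole family is unlikely if the flanking regions are intact. Missing just one would leave a genome unclassified.

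So I would expect three separate patches of direct phosphorylation, each covering one family and sitting beside a relay-bearing sister group, within a broader background of phosphorelay. The non-spore-formers would remain unlabelled, and neither pathway type would form a single exclusive clade. With the relay spanning the deeper branches, the simplest reading would be an ancestral relay lost three times, matching the true history, although the direct label itself would remain an inference from gene absence.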